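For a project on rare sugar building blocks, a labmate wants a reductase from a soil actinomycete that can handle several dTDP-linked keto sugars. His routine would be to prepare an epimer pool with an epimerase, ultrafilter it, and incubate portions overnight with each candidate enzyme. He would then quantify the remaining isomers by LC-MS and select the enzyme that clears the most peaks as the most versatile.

Each remaining peak reflects reduction, decay and any exchange with other isomers. If the pool keeps interconverting, an enzyme that takes just one epimer can empty several peaks and win this screen. Shared depletion after ultrafiltration is known with GDP-linked sugars and one *Campylobacter jejuni* epimerase. How often it occurs elsewhere is unsettled, so he should check for it in his dTDP pool.

I would have him rank enzymes by the substrates their products support. He should replace the overnight endpoint with a time course starting within five minutes, looking for several losses that feed a single product. A portion without reductase gives the baseline for products, cofactor consumption and free nucleotide, helping expose coelution and breakdown.

Each candidate should also receive starting isomer that has never seen epimerase. Extra products from the full pool implicate other epimers, but not particular ones. Mass alone cannot distinguish epimeric products, so he should establish configurations where possible and try a simpler pool, made briefly with a more selective epimerase.

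He should credit each enzyme only with isomers tied to products.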